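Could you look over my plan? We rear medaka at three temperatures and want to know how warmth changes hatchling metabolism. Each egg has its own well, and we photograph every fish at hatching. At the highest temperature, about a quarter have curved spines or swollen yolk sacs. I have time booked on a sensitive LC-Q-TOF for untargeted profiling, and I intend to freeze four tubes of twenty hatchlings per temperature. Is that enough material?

Those tubes could suggest that warmth shifts every fish a little, when the deformed quarter has shifted greatly and the rest hardly at all. You may gain no coverage in exchange. On a sensitive Q-TOF, one zebrafish larva four to five days old can give as many quality-filtered features as ten.

Results vary between labs, and medaka may differ, so first try tubes of one, two and ten hatchlings. Freeze-dry them, bead-mill in 500 µL of 80% isopropanol, centrifuge and inject. Count only features that exceed blanks, repeat acceptably and track dilution. Check the metabolites you care about too.

Unless singles clearly lose something you need, make each replicate one hatchling, scored before freezing. Analyze 8–12 per temperature, including both straight and deformed fish, with controls from the same clutch. Combine spare controls only as a technical reference, diluted to one hatchling equivalent.

Finally, label each point on a principal component plot with that fish's appearance. You can then see whether warmth also alters fish that look healthy.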